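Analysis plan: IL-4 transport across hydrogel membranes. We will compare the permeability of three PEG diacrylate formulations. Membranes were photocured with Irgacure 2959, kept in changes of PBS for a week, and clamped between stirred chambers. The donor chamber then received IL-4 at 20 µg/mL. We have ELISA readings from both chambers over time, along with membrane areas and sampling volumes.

Dilute cytokines can become almost undetectable when they are present during photocuring, probably because radicals damage or tether them. Here IL-4 first met the membranes a week after curing, so the standard permeability analysis applies. We will plot cumulative receiver mass against time, adding back the mass withdrawn in samples, and fit the steady linear portion. Permeability equals that slope divided by the product of membrane area and the concentration difference between chambers. We will report each formulation's mean and confidence interval, treating separately cast membranes as replicates.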